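When does "resistant" describe the test as much as the specimen? A maize line can resist fungal toxin contamination at the customary screening temperature and lose its whole advantage in greater heat, probably because the kernel's defences falter.

Similarly, a damaged DNA site with a peptide attached seems resistant to the repair enzyme APE1 in a buffer where ordinary sites are rapidly cut. For unknown reasons, it yields slowly when magnesium and pH are lowered. Both verdicts come from comparing different things at a single point in their working ranges.

**Worked case**

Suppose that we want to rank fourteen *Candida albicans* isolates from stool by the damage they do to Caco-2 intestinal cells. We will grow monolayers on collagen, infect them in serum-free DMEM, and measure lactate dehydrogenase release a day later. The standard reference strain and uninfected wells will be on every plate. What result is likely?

This panel also samples just one environment, so members that function best elsewhere risk being underrated. The medium stands where the temperature and buffer stood, and the reference is the familiar substrate for which the routine is known to work. We should suspect that it will tower over isolates bunched near background, making the epithelium seem resistant to strains that can harm it.

The grounds come from vaginal isolates, most of which form too few hyphae in serum-free DMEM to damage A431 cells reliably. Serum-free, phenol red-free RPMI-1640 distinguishes them at one yeast per 100 epithelial cells over 24 hours. Gut isolates on Caco-2 cells may differ, so pilot several in both media, starting from that dose and time. Give each medium its own controls and inspect for hyphae. Adopt RPMI if uninfected monolayers stay healthy and it reveals reproducible damage that DMEM misses.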